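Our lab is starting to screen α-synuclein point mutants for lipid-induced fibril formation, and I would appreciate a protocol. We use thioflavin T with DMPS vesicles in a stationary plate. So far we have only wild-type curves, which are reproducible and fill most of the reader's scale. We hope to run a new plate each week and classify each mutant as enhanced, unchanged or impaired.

Budget nearly four weeks per plate. Weekly turnover could label your brightest mutants impaired, because slow variants may idle or stall for 200–300 h before reaching upwards of 50 times the reference signal.

1. Turn the gain down until wild type occupies less than a hundredth of the scale. Your present setting would clip late growth.

2. Set up 600 h of readings at 20-minute intervals, using nonbinding plates, foil and 0.01% sodium azide. Give every mutant at least 400 h.

3. Include sacrificial wells for circular dichroism and electron microscopy at hours 200, 400 and 600, plus a baseline spectrum. The dye can miss ongoing structural change.

4. End between 400 and 600 h only when all variants have risen and settled for around 100 h. Otherwise extend, or record them as still rising or undetected.

5. Classify by transition times and heights at several matched times, remembering that intensity does not measure fibril mass.

This schedule rests on narrow evidence, so treat plate one as a pilot and confirm late transitions with separately prepared protein.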